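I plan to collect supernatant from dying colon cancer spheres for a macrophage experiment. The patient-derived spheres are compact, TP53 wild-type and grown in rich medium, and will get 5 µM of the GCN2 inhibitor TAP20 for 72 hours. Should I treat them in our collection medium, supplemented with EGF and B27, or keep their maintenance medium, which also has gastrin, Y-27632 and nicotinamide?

Most people would worry that the cells are too well fed to need GCN2, but compact spheres like yours leave their own cores short of nutrients. I'm more interested in your trying to cause death in a recipe designed to prevent it, because a survival additive can cancel the injury you intend. Y-27632 can all but eliminate this core killing. You might then harvest from living spheres and conclude that macrophages ignore dying tumour cells.

Wash the spheres into collection medium. Because findings vary between labs, first pilot vehicle and TAP20 in that medium, each with and without Y-27632. Make sure the vehicle spheres stay healthy and compact, stain for dead core cells at 72 hours, and confirm with cleaved caspase-3.

The response seems to require functional TP53, so your culture is a sensible choice. If neither drug arm responds, test whether TAP20 blocks starvation-induced ATF4. Don't count on removing glutamine to force death, as GCN2 inhibition sometimes protects glutamine-starved cells.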